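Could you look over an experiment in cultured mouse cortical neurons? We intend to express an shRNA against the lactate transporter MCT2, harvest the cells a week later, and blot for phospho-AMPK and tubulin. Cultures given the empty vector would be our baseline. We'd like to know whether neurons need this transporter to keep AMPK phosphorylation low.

Add cultures expressing a non-targeting shRNA from the same vector at the same dose, because an empty vector makes no hairpin. In young male fly heads, hairpins driven by nSyb-Gal4 roughly double phospho-AMPK even without a target. Whether mouse neurons respond similarly is unsettled, so start with this control and check it against empty vector, using about six independent cultures each.

Blot the MCT2 knockdown alongside both and normalize to tubulin. Attribute an increase to MCT2 only if it clearly surpasses the signal with the non-targeting shRNA.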